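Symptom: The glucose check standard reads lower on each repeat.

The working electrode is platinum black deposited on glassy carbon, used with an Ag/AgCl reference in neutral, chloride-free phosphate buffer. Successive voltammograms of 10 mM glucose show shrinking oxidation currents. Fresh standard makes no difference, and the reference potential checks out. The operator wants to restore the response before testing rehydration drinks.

Diagnosis: Similar fading on Pt/Ni electrodes, where nickel oxidizes glucose, may reflect retained gluconate and is treated with roughly a minute at −0.2 V. This electrode contains no nickel. Platinum itself reacts with glucose and becomes poisoned by adsorbed intermediates, so conventional oxidative cleaning is appropriate.

Remedy: Apply your usual brief anodic pulse to remove the adsorbates, then step negative to reduce the platinum oxide. Repeat this before each measurement. Resume work once the blank and check standard give stable currents.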